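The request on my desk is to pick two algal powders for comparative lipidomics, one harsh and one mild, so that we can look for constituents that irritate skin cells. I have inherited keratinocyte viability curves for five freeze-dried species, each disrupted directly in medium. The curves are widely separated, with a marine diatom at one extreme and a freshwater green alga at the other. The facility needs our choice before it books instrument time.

Choosing the extremes assumes that the gap comes from inside the algae. Yet these lysates also contain dried remnants of five culture broths. Removable material can account for even a gap of orders of magnitude, and I could spend the budget explaining a difference that rinses away.

Before choosing, I will rebuild the ranking from washed biomass, freshwater species included. One gram of each goes gently into isotonic medium to make 10 mL. I will collect the cells with the slowest spin that works, set the liquid aside and do that once more. Only then will I bring them back to 10 mL, break them with beads at 4°C and remove coarse debris gently, to keep lipids suspended.

The keratinocytes will get decade dilutions from 1% to 0.0001% for our full exposure, beside matched unwashed lysates and rinses. A toxic final rinse means another wash. Protein and pigment measurements will tell me whether I have simply emptied damaged cells.

If a gap survives, I have my pair. If it closes and the rinses are toxic, I will investigate those first. Salts are plausible but unproven, and soluble algal compounds remain possible.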